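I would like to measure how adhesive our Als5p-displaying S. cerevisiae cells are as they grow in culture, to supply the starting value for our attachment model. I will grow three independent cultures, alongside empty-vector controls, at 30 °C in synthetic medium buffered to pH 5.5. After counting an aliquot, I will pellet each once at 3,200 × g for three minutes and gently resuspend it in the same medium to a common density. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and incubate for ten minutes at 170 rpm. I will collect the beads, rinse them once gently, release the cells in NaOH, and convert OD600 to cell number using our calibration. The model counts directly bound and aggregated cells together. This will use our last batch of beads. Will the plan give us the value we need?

Your readout suits your model, since cells bound to a bead and cells aggregated onto them both belong in the count. The empty-vector controls cover background sticking and carryover through the rinse, and NaOH should disperse clumps that would distort OD600. Keeping the same buffered medium also makes a pH shock unlikely.

But are the cells that meet the beads still as adhesive as they were in culture? Als5p responds to force. Pulling on it exposes an amyloid-forming sequence, allowing the molecules to cluster into surface patches that strengthen binding and aggregation. Shaking at 170 rpm supplies some force, but it is mild mixing that the assay needs. The spin is harder to dismiss. A yeast cell five micrometres across has a buoyant mass of roughly six picograms, so at 3,200 × g it bears about 200 piconewtons. In the pellet, it also carries the cells above it, and resuspension then pulls apart any adhesin contacts that formed. Those loads reach the range that can unfold protein domains, even if you pipette gently.

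Because you add beads immediately and incubate for only ten minutes, any clusters or aggregates made by pelleting would have little time to disperse. Each bead would then collect extra cells, and your model would start from too high a value. The empty-vector cells would not reveal this, because they have no Als5p to activate. Your three cultures could also agree closely, having all received the same treatment. I cannot say how large the bias would be, and it might be modest, but you would have no beads left to find out. Meanwhile, the spin serves only to set the density, which dilution can also do.

I would therefore drop the spin. Count an aliquot as planned, then gently dilute every culture, controls included, with the same medium at 30 °C to a common density no higher than that of the thinnest culture. Keep one bead per ten cells and run the rest as written.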